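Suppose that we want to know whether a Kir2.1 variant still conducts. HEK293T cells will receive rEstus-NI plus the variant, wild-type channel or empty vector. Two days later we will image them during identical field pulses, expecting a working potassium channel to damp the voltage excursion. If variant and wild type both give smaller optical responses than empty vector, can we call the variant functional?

The assay assumes that the added protein reaches the readout by just one route, through the quantity being reported. When protein and reporter are crowded into one membrane, there may be a second route, in which the reporter itself is changed. A smaller event and a less responsive detector then look alike.

Here the intended route is potassium current. Yet nonconducting Kir2.1 suppresses rEstus-NI as strongly as the working channel does, probably by lying against the sensor's voltage-sensing domain. A dead variant could therefore be classed as functional, and the proposed result cannot settle the question.

Even with voltage clamped, Kir2.1 cuts this indicator's response by about half at equal DNA masses and displaces its midpoint toward positive voltages. The loss varies with expression, so no fixed correction will serve. Clamp all three groups from −120 to +80 mV, and add Kir2.1-V302M as a nonconducting control. A reduced optical response to the same imposed voltages would show that the sensor has changed. For a later optical assay, try rEstus-NI carrying A79W, which loses only about 14%, and calibrate at matching channel expression. For now, decide whether the variant conducts from its measured current.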